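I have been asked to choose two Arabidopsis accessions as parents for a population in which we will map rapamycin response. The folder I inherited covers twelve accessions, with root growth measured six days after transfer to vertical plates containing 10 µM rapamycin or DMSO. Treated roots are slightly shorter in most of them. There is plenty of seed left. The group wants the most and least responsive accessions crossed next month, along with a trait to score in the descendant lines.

A root's total growth adds together every day on the plate, whether or not the drug was working. Rapamycin at 10 µM can lose its effect within two days, perhaps by precipitating. At constant control growth, an accession inhibited by 45% for two days would finish only 15% short. These totals could therefore compress real differences and confuse strength of inhibition with duration. I could spend a year on the wrong cross.

I cannot recover the timing from the folder, so I will repeat the assay first.

1. I will pour fresh plates, store them in darkness and use 0.1% DMSO throughout. Each accession gets replicate solvent, rapamycin and 0.6 µM AZD-8055 plates.

2. I will mark tips at transfer and every 24 hours for six days, checking for precipitate, then scan with a ruler and trace between marks.

3. For each accession and day, I will calculate R = mean treated increment / mean solvent increment, and plot it with uncertainty from the plates. This is the essential step, since cumulative lengths would blur any recovery.

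4. I will fix one window for all twelve, ideally from a quick pilot. If R heads back to 1, that probably means the first two days, with recovery time recorded separately. Fading is not well documented across media or accessions, so if inhibition holds steady I can use the old totals.

5. I will test accession by treatment on log growth in that window, accounting for plate, and show the group the full curves.

The parents will be accessions that differ clearly while the drug is acting, and relative growth in that window will be the mapping trait. Recovery on rapamycin with continued inhibition on AZD-8055 will not count as resistance. Before calling the trait TOR sensitivity, I will compare the parents' growth-halving doses across 0.03–10 µM AZD-8055.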